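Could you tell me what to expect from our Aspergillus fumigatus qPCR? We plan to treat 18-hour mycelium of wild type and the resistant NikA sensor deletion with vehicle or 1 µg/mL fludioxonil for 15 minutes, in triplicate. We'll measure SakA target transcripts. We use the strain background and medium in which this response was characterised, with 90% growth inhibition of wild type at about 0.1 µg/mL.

You're deleting a sensor and reading events well downstream, a design that can mislead if the stimulus has another way in. The remaining response then makes the sensor seem less necessary than it is. Fludioxonil does this when it's in large excess: at around 100 times the growth-inhibiting concentration, even the resistant mutant shows some induction, by an unknown route.

Your dose, however, is ten times that concentration. With your strain, culture age and exposure, that lies within the range where signaling requires NikA. Expect the transcripts to rise in wild type and stay near vehicle levels in the deletion. Go ahead with 1 µg/mL, compare each strain with its vehicle control, and read that difference as NikA dependence at this dose.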